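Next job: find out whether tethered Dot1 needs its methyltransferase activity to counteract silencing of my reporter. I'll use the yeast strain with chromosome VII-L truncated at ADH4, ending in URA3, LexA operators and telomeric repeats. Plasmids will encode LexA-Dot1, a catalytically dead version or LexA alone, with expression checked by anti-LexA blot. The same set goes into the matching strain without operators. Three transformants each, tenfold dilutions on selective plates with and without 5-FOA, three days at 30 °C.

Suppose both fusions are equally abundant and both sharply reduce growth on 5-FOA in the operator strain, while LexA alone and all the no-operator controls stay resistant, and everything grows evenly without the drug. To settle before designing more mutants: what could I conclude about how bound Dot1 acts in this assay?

Let's ask what separates each pair we compare. The two fusions share their abundance, tether and reporter, and differ in catalysis. The no-operator strains tell us that excess Dot1 isn't loosening silencing everywhere or causing general 5-FOA sensitivity, while LexA alone tells us that simply occupying the operators isn't enough.

We might worry that a truncated telomere has different chromatin from a natural one. That could change the size of the effect elsewhere, but every construct faces the same engineered end, and our question concerns this assay. It can't explain away derepression that needs both Dot1 and operators.

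Could endogenous Dot1 supply the missing activity? It is also present in all our resistant controls, so the dead fusion would have to recruit it or help it act locally. We have no particular reason to expect that, and the fusion's own active site would still be dispensable. A dot1Δ strain would only be needed for the broader claim that H3K79 methylation plays no part.

So we can conclude that bound Dot1 counteracts silencing locally without needing its own methyltransferase activity. Catalysis might still contribute, since both fusions may be near the assay's floor. Truncations to map the noncatalytic activity are the sensible next mutants, with an unrelated fusion of similar size to distinguish a specific function from bulk.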